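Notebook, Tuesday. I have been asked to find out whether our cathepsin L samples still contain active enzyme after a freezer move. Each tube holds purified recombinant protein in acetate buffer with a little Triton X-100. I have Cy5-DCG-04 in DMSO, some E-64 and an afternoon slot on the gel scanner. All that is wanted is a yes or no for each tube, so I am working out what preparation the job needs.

Does the probe need pretreatment? It comes as an ethyl ester, which can label many unrelated proteins when proteases are scarce in a detergent extract. For that, I would first make the free acid with an hour in 10 mM NaOH and 10% DMSO. But these tubes hold one purified enzyme, so there is no crowd of other proteins to obscure it. I will use the stock as it is, labelling at 1 µM for an hour at pH 5.5 with DTT. A band that E-64 pretreatment blocks will mean yes.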